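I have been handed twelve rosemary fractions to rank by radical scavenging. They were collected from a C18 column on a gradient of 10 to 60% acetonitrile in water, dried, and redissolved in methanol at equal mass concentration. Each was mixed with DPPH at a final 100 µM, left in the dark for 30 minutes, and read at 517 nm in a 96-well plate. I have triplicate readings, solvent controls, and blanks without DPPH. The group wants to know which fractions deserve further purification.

A hasty verdict would reject good data because a gradient and 100 µM DPPH appear in the same protocol. That pairing worries me when the reaction mixture is itself injected. A water-rich reversed-phase separation converts some radical to DPPH-H and can erase its peak. I would then inject DPPH alone at increasing concentrations and work where the ratio of radical to reduced form levels off, probably at a few millimolar.

But where did this radical go? It went from the stock bottle into a plate. The chromatography was finished before any DPPH was added, so the column cannot have consumed it, and 100 µM is an ordinary choice.

I will subtract the matching blank from each reading, since plant fractions can be coloured. Then I will calculate inhibition as 100 × (control absorbance − sample absorbance)/control absorbance and rank the means, keeping the spread of the triplicates in view. If several fractions bleach the wells almost completely, I will dilute them equally and read them again. The strongest go forward for purification.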